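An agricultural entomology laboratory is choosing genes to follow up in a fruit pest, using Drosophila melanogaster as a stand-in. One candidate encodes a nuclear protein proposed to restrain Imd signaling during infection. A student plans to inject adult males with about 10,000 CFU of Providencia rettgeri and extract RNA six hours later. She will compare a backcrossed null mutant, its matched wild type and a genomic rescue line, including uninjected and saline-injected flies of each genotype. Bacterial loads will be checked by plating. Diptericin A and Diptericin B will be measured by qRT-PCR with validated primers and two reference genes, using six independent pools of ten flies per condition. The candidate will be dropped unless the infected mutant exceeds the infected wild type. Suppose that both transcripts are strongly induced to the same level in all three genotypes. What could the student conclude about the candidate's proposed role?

Equal transcript levels in mutant, wild type and rescue look like a clean negative, and several ordinary explanations for a false one are unlikely here. A null allele leaves no residual activity, backcrossing limits background effects, and validated primers with six independent pools should reveal a large difference. Strong induction shows that the infection worked. Plating will tell the student whether the mutant carried fewer bacteria, which could otherwise conceal a greater response per bacterium. Suppose the loads match too.

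Now consider what the rule for dropping the gene demands. Removing a brake can raise the output only if the output has room to rise. Ten thousand cells of a Gram-negative pathogen, placed directly in the body cavity and multiplying there, supply a great deal of peptidoglycan. By six hours, the Diptericin genes may be transcribed about as fast as they can be. That dose and time are convenient for demonstrating induction, but nothing in this design shows that the wild type is below its maximum. Measuring both Diptericins offers little protection, because both depend on Relish and could plateau together.

Timing matters for a related reason. A nuclear inhibitor might remove Relish from promoters or help shut transcription down as the stimulus fades. Its absence would then show up as a prolonged response, which a sample taken during a growing infection would miss.

Could the controls settle the matter? Higher expression in uninjected or saline-injected mutants, corrected by the rescue, would support a restraining role. Equal expression there would argue against a brake on resting activity, but would say little about one that is engaged by infection.

The student can therefore conclude, with reasonable confidence, that the gene is unnecessary for Diptericin induction and has no large effect on its level at this dose and time. She cannot conclude that it fails to restrain Imd signaling. Saturation is plausible but unproven, and the result gives no positive support to the candidate either. She should hold the decision until she has compared the three genotypes using a dose of heat-killed bacteria that gives a clearly submaximal wild-type response, sampled at six hours and again during the decline. If they still match, dropping the candidate would be justified.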